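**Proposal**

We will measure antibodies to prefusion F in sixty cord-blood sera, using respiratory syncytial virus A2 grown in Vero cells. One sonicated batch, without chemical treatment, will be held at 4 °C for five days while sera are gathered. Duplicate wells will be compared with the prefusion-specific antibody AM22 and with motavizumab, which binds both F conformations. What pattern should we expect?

**Review**

The proposal leaves an unstable material standing between preparation and use. Chilling may slow spontaneous change without stopping it, so the assay increasingly sees the products instead of the starting material. Arginine in iced mouse blood is an example: much of it can disappear within hours as ornithine accumulates, probably through continuing enzyme activity.

Here the starting material is prefusion F, which irreversibly refolds into postfusion F. I expect AM22 to read near background while motavizumab still binds. Sera rich in prefusion-specific antibodies would be underrated, and the infants would seem to have inherited few.

Omitting chemical treatment does not preserve this antigen. Sonicated stocks can start with little prefusion F, and three days at 4 °C leaves almost none. Please gather the sera first. Select the harvest time by the calibrated AM22-to-motavizumab ratio, beginning near 60 hours, clarify cold without sonication, and assay that day. If the batch must keep, fix it fresh for 12–24 hours at room temperature. Roughly 0.016–0.18% formaldehyde works, but those limits rest on thin evidence, so run a series and take the middle of the range retaining both signals.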